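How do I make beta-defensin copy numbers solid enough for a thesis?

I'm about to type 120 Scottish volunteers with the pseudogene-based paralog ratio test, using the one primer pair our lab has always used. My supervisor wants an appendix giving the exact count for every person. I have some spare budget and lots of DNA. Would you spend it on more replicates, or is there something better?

Most people would add replicates and tighten the confidence filter. Neither catches this assay's hidden error. When one copy has a variant that prevents primer binding, every replicate leaves it out, and the result sits neatly on the integer below the true one. In Europeans, this particular test is low in about one call out of ten, and more often at high counts.

Spend the money on multiplex ligation-dependent probe amplification (MLPA), which samples the repeat at many sites and recovers that copy. Use 10 cluster probes and 25 single-copy reference probes. Your volunteers will fit into three or four batches of 30–50, each with reference DNAs carrying 2, 4, 6 and 8 copies. Call the integers by clustering, with the likelihood threshold at 0.6. Don't be tempted by a cheaper single-marker qPCR, which can also come out low.

For anyone left with only a ratio result, write something like "2 detected, 3 not excluded", without nudging the number upwards. Build the appendix from the MLPA calls.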